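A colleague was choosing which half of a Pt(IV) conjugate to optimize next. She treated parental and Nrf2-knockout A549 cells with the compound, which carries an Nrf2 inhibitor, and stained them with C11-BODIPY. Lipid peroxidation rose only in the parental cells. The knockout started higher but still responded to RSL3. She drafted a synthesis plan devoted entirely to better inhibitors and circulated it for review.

The plan is premature. Both payloads are freed only when Pt(IV) is reduced, and Nrf2 loss can lower SLC7A11 and cystine import, potentially slowing that reduction. Her knockout may have seen little active drug. Its high baseline fits either explanation, and RSL3 only excludes an assay ceiling.

Before committing to synthesis, she should give both lines vehicle, conjugate, cisplatin, inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin needs no reduction, so a knockout response to it would cast suspicion on the conjugate's delivery.

The decision rests on measuring total cellular platinum for uptake, and intact conjugate and freed inhibitor by LC-MS for release, at several times in each line. Similar uptake with less release means impaired activation. If both match, Nrf2 dependence gains support, although an inhibitor that lowers Nrf2 targets without raising peroxidation may just sensitize cells to platinum.

Glutathione levels cannot substitute, because protein cysteines may do the reducing. Findings on Pt(IV) reduction vary between labs, so she needs these measurements for her own compound.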